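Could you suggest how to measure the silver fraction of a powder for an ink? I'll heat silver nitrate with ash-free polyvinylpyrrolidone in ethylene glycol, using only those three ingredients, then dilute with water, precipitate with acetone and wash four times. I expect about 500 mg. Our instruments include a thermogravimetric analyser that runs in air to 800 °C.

Polymer char would be most people's worry, but air at that temperature burns it away. Using the analyser does mean naming a whole residue after one element, which overestimates it whenever something else contributes. Glucose loss overstates bacterial uptake in that way when some sugar is merely converted to gluconate outside the cells.

Such an error needs a second contributor. In silver made with sodium borohydride, this can be sodium borate, which acetone precipitates and heat leaves behind, making the residue only an upper bound. Your reductant is the glycol, however, and your ingredients contain no boron, sodium or other metal. Everything except silver will evaporate, decompose or burn.

So use ordinary thermogravimetry. Heat about 10 mg of dried powder in air until the mass is constant, and take final mass over starting mass as the silver fraction.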